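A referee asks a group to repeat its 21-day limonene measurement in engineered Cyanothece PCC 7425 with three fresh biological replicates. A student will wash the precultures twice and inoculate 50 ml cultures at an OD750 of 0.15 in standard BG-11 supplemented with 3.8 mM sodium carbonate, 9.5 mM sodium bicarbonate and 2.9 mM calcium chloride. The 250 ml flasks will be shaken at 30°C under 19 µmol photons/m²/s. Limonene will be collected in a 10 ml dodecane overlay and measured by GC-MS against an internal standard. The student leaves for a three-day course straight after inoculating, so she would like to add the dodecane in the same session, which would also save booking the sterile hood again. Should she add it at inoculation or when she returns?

The case for waiting is that freshly washed, dilute cells might tolerate a solvent overlay less well than an established culture. Dodecane, however, is extremely insoluble in water and is used as an overlay because it is generally well tolerated by cyanobacteria. An OD750 of 0.15 is an ordinary starting density, and 19 µmol photons/m²/s is gentle light, so there is little reason to expect light stress to compound solvent exposure.

Restricted gas exchange is another possibility. Yet 60 ml of total liquid in a shaken 250 ml flask leaves ample headspace, oxygen and carbon dioxide both dissolve readily in dodecane, and the supplements provide 13.3 mM inorganic carbon. Demand will also be lowest during the first three days, when biomass is small. Calcium and carbonate at these concentrations may precipitate, and mineral particles could carry some cells to the interface. Precipitation would occur with either schedule, though, and nothing stated suggests that an early overlay would turn it into a growth problem.

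Longer contact is unlikely to compromise the measurement. Dodecane evaporates slowly at 30°C, so three extra days should make little difference to a 10 ml layer. Washing the precultures twice limits carryover of previously made limonene, giving a clean starting point. The overlay also draws the product away from the cells, which should reduce any toxicity from limonene itself.

Waiting has a more definite cost. Limonene is volatile, and some of what is made in a shaken flask without a trap will escape. The loss might be small at low biomass, but collection would cover only 18 of the 21 days that the referee asked to see repeated. It would also require opening every flask again.

None of the concerns justifies a delay, and confidence in the convenient option is high. She should add the dodecane at inoculation.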